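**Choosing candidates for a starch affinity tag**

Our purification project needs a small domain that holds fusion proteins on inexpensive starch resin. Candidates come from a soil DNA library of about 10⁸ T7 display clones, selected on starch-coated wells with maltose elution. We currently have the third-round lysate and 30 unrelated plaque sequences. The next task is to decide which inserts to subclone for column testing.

1. Extend selection to eight rounds before choosing anything. At 10–15-fold net gain per round, a binder starting at 10⁻⁸ needs six or seven to approach 10%, so today's sequences are probably background.

2. Verify that gain, which is a thinly supported estimate, by tracking a known starch binder spiked into insertless phage. Recalculate rounds as log(target odds/starting odds)/log(gain), where odds are binders divided by other phages.

3. Subclone inserts that recur late, and confirm that their purified proteins bind before packing columns, because nonbinders can also accumulate.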